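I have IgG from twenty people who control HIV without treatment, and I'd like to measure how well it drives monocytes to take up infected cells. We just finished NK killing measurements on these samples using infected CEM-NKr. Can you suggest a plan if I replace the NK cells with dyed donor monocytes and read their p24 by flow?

The signal you want arises when a monocyte encloses an infected cell, whereas NK killing needs only contact. CEM-NKr is probably too bulky to enclose, so potent IgG could read as negative.

Replace the targets too, using activated primary CD4+ T cells that are 10–40% infected. Incubate 30,000 with IgG for 30 minutes, then with 90,000 monocytes for three hours. Take the percentage of monocytes containing p24 and subtract the irrelevant IgG background. Laboratories differ on this, so try a few samples against both targets before believing any negative from the line.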